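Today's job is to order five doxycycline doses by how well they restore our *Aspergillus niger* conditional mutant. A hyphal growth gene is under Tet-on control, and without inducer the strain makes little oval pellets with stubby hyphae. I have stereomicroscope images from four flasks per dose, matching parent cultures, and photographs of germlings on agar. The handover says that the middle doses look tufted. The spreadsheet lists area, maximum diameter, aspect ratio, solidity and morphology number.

The tufts are what catch my attention. They could be normal hyphae returning on parts of an otherwise stunted surface. Each tuft stretches the convex hull while adding little area, so solidity, which is area over hull area, would fall as the strain recovers.

Sorting by morphology number could then fail. For near-elliptical pellets it approximates (solidity/aspect ratio)^1.5. An imaginary pellet with solidity 0.91 and aspect ratio 1.40 scores 0.52, and so does a rounder, tufted one at 0.78 and 1.20. Solidity alone could put the doses backwards, and a combined distance containing it would carry the same bias.

I will work in this order.

1. I will give each of the five measurements its own plot against dose, showing flask summaries for both strains.
2. Using outlined images, I will set area cutoffs for debris, dispersed mycelium and pellets, excluding mats that could pass as pellets. Pelleted percentage is then 100 × pellet area / total fungal area.
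3. I will subtract the same-dose parent value from each measurement and compare neighbouring doses, basing intervals on the four flasks.
4. Where solidity moves away from the parent while other measurements approach it, I will examine the edges at higher magnification. This is the deciding check, because healthy outgrowth, damage and segmentation errors can all lower solidity.
5. I will rank by the gaps in diameter, aspect ratio and pelleted percentage, admitting solidity only if it visibly tracks recovery. Area mostly repeats diameter. Ties, conflicts and lingering elongation go in the report.
6. I will compare that order with hyphal length and length per branch in the germlings.

Support for this reading of tufts is narrow, coming from visual inspection for a single gene in shake flasks. I will adopt it only if our own edges bear it out.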